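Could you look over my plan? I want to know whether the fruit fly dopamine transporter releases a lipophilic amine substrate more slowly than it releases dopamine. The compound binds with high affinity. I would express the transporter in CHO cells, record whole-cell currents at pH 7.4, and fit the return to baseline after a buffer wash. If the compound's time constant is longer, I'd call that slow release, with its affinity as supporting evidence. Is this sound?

Not yet. In any system, a buffer wash cannot distinguish slow release from rebinding, and tight binding doesn't settle it.

At the human serotonin transporter in cultured cells, some lipophilic amines give small currents and bell-shaped curves at pH 7.4. External pH 5.5 restores saturation, yet rebinding can still account for their entire apparent slowness. Results differ between labs, and for your transporter these are risks to test.

1. With high internal potassium, apply dopamine and your compound near saturation and tenfold higher, washing into buffer.
2. Most importantly, repeat while switching directly, within 100 ms, into a saturating concentration of a fast blocker of the fly transporter. Fit single exponentials.
3. If you see a downturn or washout rebound, try pH 5.5 with 10 mM MES in place of 10 mM HEPES, keeping the pipette at pH 7.2. Adopt it only if it improves on pH 7.4 and preserves dopamine's response.

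If blocker abolishes the tail, conclude that it was rebinding. Infer slow release or a slow conformational step only if it survives lower concentration, lower pH and a demonstrably fast block.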